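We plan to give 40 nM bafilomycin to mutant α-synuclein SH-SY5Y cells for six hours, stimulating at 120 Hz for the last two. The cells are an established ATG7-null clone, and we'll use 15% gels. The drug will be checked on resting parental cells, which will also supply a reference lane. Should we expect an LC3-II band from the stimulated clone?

Best answer. You are testing a drug in resting cells and using it in treated ones, which often matters because the treatment may interfere with the drug's effect. Indeed, stimulation can strip away most of the LC3-II that accumulates under bafilomycin, by an unknown mechanism. Anyone interpreting protein loss despite that drug needs to verify the block during stimulation.

Your question doesn't depend on the block, however. ATG7 is required to convert LC3-I into LC3-II, so your clone makes none for bafilomycin to preserve. Stimulation might disturb the drug's action, but the prediction is identical either way.

Expect LC3-I with no LC3-II band. Run the blot as planned, with a loading control and the parental lane to mark where LC3-II migrates. You need no additional inhibitor check for this.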